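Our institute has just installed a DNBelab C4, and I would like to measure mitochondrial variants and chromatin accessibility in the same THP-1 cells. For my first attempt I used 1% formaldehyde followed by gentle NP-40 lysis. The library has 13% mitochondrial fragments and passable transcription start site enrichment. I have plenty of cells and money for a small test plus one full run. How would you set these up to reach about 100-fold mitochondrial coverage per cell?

Switch your fixative to cold absolute methanol before titrating formaldehyde or buying more reads. Formaldehyde suits 10x but carries over badly to C4, perhaps because protein–DNA crosslinks stall the polymerase in droplets. Methanol forms no crosslinks. Expect half or more of your fragments to be mitochondrial, with better start site enrichment.

Make every spin 5 minutes at 4°C.

1. Hold washed cells in 1 mL of precooled methanol on ice for 10 minutes.
2. Pellet at 300 × g, rinse in 1 mL of cold PBS and pellet again.
3. Incubate for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40.
4. Wash three times at 400 × g in 1 mL of detergent-free buffer at pH 7.4.
5. Resuspend in PBS with 1% BSA, count with DAPI and tagment.

The evidence is narrow and yields vary by cell type, so use your small test to measure coverage and scale the full run. Mix in mouse cells to check that mitochondrial contamination stays below 1%, and confirm several thousand unique nuclear fragments per cell.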